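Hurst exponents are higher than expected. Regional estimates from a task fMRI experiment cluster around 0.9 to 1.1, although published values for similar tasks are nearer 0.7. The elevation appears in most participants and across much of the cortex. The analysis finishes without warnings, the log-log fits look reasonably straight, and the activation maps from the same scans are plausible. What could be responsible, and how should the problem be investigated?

My best bet is that slow variance remains in your time series, from the task itself or from drift, motion and breathing. Either can raise exponents across the cortex while leaving the fits fairly straight. Plausible activation maps don't exclude this, because the GLM typically applies its own high-pass filter and confound regression, which the Hurst input may never have received.

First check exactly which file went in. Then, in a few participants, re-estimate after cumulatively removing linear and quadratic drift, then motion, white matter and CSF signals, then the modelled task. The step that lowers the exponent points to the cause. Plot the power spectra too. A peak at the block frequency calls for a more flexible task model, while excess power at the lowest frequencies suggests drift. If global signal regression makes a large difference, suspect breathing or arousal, and add physiological regressors if you have recordings.

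The next candidate is temporal smoothing combined with the fitting range. A 0.1 Hz low-pass filter, interpolation over censored volumes and the haemodynamic response all steepen short-scale DFA slopes. Remove any low-pass filter and fit windows from about 10 to 15 seconds up to a quarter of the run. If runs were concatenated, analyse them separately, since offsets inflate long scales.

If you joined short task periods to isolate a condition, that alone could explain a rise of this size, possibly by altering the trial rhythm and shortening the fitting range. Check by fitting the intact runs over both the same windows and the full range, and compare spliced values only with similarly cut conditions or rest, region by region.

The published values may also measure something different. Regional averaging suppresses thermal noise, so it usually gives higher exponents than averaging voxelwise estimates. Estimators differ too: for stationary signals the DFA exponent equals H, but the spectral exponent equals 2H minus 1. Reproduce one paper's method exactly before comparing.

To test the code, simulate a few hundred series of fractional Gaussian noise with H of 0.7 at your run length. If the estimator alone returns about 0.7 but adding your filtering gives 1.0, you've found the cause. If everything passes and a wavelet estimator agrees, report the values as scaling exponents, since values near 1 do occur in BOLD, and rely on contrasts between identically processed conditions.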